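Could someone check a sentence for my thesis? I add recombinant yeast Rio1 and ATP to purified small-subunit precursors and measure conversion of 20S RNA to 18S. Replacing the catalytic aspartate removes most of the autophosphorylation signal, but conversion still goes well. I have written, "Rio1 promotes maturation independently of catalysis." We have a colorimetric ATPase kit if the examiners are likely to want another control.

Best answer: Write, "The mutant supports maturation, and repeated ATP turnover appears unnecessary." One cleavage per particle remains possible. Human RIOK1 D324A also autophosphorylates poorly, yet its structure on matured 40S suggests ADP and a phospho-aspartate in the active site. Your kit detects liberated phosphate and could call such an enzyme inactive.

Whether your yeast mutant behaves similarly needs testing. Mix mutant-bearing particles with limiting alpha-labelled ATP, denature them, and separate the nucleotides by thin-layer chromatography. ADP above a control lacking Rio1 reveals cleavage even when nothing was released.

To ask whether maturation needs that cleavage, confirm that your starting RNA is mostly 20S. Then treat wild-type and mutant reactions for an hour with buffer or 1 mM ATP or AMP-PNP, and calculate 18S/(18S + 20S). A gain over buffer with AMP-PNP argues that binding suffices. A flat result settles little, as the analogue may fit badly. Finally, measure bound Rio1 relative to a core protein to see whether the mutant lingers on completed subunits.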